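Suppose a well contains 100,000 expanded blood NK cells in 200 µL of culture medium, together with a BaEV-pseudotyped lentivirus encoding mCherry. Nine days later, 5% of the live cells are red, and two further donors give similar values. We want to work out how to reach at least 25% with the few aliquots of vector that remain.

Adding vector is the usual answer, but returns diminish steeply. Positive cells arise from receptor encounters that end in entry, so delivery depends on encounters multiplied by success per encounter. BaEV already has abundant NK receptors, an apparent prerequisite. Thicker liquid may prolong each contact but also slows diffusion, suggesting an intermediate optimum. That mechanism is unproven, and the optimum, about 3 centipoise, is empirical. Therefore, transduce for 24 hours in methylcellulose calibrated to that final viscosity, then wash. Expect roughly fivefold or better without evident toxicity. Commercial enhancers contribute nothing further.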